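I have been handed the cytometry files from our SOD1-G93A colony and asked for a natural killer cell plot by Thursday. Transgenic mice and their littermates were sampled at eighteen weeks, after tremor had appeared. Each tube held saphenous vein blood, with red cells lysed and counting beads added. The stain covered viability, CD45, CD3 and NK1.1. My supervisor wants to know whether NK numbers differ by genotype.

Can I trust NK1.1 here? It becomes ambiguous in diseased spinal cord, where microglia and macrophages can carry it and be counted as NK cells. Reports differ on that, so I would check lineage markers if we ever collected cord. These tubes contain blood, which has no microglia, and the problem has not been shown there. The ordinary gate will do. I will select live CD45+ singlets with lymphocyte scatter, take the CD3−NK1.1+ events, convert them to cells per microlitre using the beads, and compare genotypes with one value per mouse.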